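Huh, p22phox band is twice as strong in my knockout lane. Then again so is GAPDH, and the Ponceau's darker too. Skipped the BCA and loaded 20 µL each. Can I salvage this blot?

Probably, yes, as a rough comparison. With GAPDH and Ponceau both up, you most likely loaded about twice as much knockout protein, and there's no evidence yet that p22phox has changed.

Quantify an unsaturated exposure, subtract background, and divide each p22phox band by its whole-lane Ponceau signal. Ponceau is the safer denominator because GAPDH saturates easily. If the ratios come out similar, loading explains it. I wouldn't trust a small remaining difference from this blot, and if the bands are clipped, take a shorter exposure first.

For a figure, rerun it. Do the BCA on the leftover lysates and load equal protein, around 15 to 20 µg per lane, in matched volumes. If everything is already in reducing sample buffer, a standard BCA won't work, so use a compatible assay or adjust the volumes from your Ponceau, starting with 10 µL of knockout against 20 µL of control. Include half and double loads of the control to check that the signal is linear, and use at least three independent samples per genotype before claiming a change.

If the knockout is of p22phox itself, loading can't explain a band that should be absent. In that case, check the genotype, lane order and antibody specificity first.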